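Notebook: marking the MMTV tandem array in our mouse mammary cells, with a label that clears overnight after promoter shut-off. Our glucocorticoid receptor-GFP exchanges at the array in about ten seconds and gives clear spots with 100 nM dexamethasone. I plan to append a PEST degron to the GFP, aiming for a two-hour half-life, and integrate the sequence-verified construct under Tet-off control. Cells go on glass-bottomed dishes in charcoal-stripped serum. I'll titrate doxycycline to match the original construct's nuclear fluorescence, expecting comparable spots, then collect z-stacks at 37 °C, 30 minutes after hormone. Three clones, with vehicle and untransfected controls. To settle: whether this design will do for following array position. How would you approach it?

My first question is whether a short-lived receptor lasts long enough to mark the array. The spot is maintained by exchange with the nuclear pool, and a ten-second visit is roughly seven hundred times shorter than the intended half-life. Very few molecules would be degraded while bound, so spot brightness should depend mainly on the available receptor concentration and the number of binding sites.

GFP maturation deserves more thought. Faster turnover leaves a larger share of receptors not yet fluorescent, and these can still compete for sites. Assuming an ordinary enhanced GFP with a maturation half-time of roughly half an hour, I estimate that about four-fifths would be fluorescent. Matching nuclear fluorescence therefore means carrying slightly more total receptor, which could modestly reduce contrast if the sites are near saturation. That might matter for measuring occupancy, but it is unlikely to hide an already clear spot or shift its centre.

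The degron will also lower steady-state abundance, perhaps severalfold. Tet-off usually offers considerable range as doxycycline is reduced, and the titration will show directly whether each clone can reach the original brightness. The tag could disturb receptor function, but it sits on the GFP, and comparing hormone with vehicle will reveal whether nuclear entry and spot formation survive. Stripped serum limits background activation, and 30 minutes should allow ample time for recruitment.

Clearance depends on messenger decay as well as protein decay. Sixteen hours is eight intended protein half-lives, so even a lag of several hours would leave only a few percent of the signal, by rough estimate. Hormone tends to accelerate receptor turnover, which would help.

I would go ahead as planned. I am fairly confident that the design will do for following array position, since the remaining risk is a small loss of contrast that the planned imaging would expose.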